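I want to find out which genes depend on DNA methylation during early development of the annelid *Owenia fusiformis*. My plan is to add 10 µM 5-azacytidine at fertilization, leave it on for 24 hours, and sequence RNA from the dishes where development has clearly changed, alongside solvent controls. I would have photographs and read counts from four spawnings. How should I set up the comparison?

Measure methylation before sequencing any RNA. That treatment kills *Owenia* embryos or stops gastrulation without detectable demethylation, so you would be profiling injured, still methylated animals.

Pilot several compounds and doses at your stage against matched solvent controls, assaying replicate batches by shallow enzymatic methyl sequencing. Include zebularine, which removes only a little methylation here, and GSK-3484862, which works in the anemone *Nematostella* but is unproven in annelids. Weigh each loss against the harm done, and size the study for that loss, however small. Drop your current treatment and run the pilot.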